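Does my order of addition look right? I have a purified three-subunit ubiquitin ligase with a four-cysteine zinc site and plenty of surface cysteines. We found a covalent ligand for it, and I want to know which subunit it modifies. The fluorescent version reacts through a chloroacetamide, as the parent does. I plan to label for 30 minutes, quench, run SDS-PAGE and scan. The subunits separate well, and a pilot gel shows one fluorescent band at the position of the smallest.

Your order is fine, so label first and quench afterwards.

Order becomes a problem with probes that attach through a disulfide, such as rabeprazole derivatives reacting at zinc sites. Free thiols can attack that bond and either release the dye or pass it to a neighbouring subunit. Those experiments call for N-ethylmaleimide during a labelling step of only minutes.

Your chloroacetamide forms a thioether with cysteine, and other thiols do not exchange with that bond. The dye stays where it first reacted, however many cysteines surround it. Capping beforehand would gain you nothing and could block the very residue your ligand targets.

Run the 30-minute reaction, add sample buffer containing excess DTT to consume leftover probe, and separate the subunits. Scan the fluorescence, then stain the same gel for total protein and overlay the images. Include a lane without probe and another pretreated with the unlabelled parent ligand. If the parent competes away your band, you can reasonably assign the smallest subunit as its target.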